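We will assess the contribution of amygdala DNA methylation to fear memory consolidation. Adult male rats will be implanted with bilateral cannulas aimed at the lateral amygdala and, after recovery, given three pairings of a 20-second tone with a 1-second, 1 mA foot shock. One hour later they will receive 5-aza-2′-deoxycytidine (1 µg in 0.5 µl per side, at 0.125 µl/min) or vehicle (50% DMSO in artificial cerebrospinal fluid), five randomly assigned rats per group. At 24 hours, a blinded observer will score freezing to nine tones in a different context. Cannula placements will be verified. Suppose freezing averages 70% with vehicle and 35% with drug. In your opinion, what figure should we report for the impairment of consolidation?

Freezing measures immobility, which reflects tone memory but also generalised fear and the ability to express the response. If consolidation were untouched, the drug would have to halve freezing by another route. Altered shock sensitivity or acquisition is excluded because infusion follows training by an hour. Surgery, infusion volume and 50% DMSO are shared with controls, whose 70% freezing shows that the circuit still works. An acute performance effect is unlikely 23 hours after a small dose of a short-lived compound. Lasting drug-specific damage remains possible, but it would need to disable much of the lateral amygdala on both sides, which is unlikely for a drug whose toxicity falls mainly on dividing cells. The placement histology can check for gross injury.

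A second consideration is that rats with no tone memory would not necessarily score zero. Background freezing in a different context is usually low, however. At a rough 10%, the loss of tone-evoked freezing would be 35 out of 60 points, or 58%, instead of 50%. That changes the proportion modestly and leaves the absolute difference intact.

The attribution to methylation is less direct than the behavioural result. This drug classically traps methyltransferases after incorporation into replicating DNA, and its action in nondividing neurons is less certain. That limits the mechanistic claim without altering the measured effect.

The figure to report is a 35 percentage point reduction in freezing at 24 hours, from 70% to 35%, or 50% relative to vehicle, with its confidence interval calculated across rats. It is reasonably read as impaired consolidation after post-training 5-aza-2′-deoxycytidine, and intact freezing a few hours after infusion would strengthen that reading. It should be stated as a reduction in freezing, since it does not measure the fraction of consolidation that depends on methylation.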